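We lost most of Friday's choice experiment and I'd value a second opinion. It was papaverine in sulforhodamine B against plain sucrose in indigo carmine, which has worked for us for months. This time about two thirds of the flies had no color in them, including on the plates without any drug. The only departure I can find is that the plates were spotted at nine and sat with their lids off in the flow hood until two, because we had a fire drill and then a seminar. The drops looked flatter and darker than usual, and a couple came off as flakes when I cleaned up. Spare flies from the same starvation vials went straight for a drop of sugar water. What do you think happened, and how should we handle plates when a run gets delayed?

The drops almost certainly dried out. Five hours of airflow would leave them flat, dark and too hard to eat. Your spare flies were clearly hungry, and the drug-free plates failed too, so neither starvation nor papaverine explains it.

Discard Friday's run, including the colored flies, since drying changed the concentrations. Repeat as usual, spotting within an hour of adding flies and putting the lids on as soon as the drops set.

For delays of a few hours, keep lidded plates in a sealed box with damp paper towels, in the dark at room temperature. Respot if the drops have shrunk, which is quick if you keep spare aliquots of each mix. A delay also lengthens starvation, so give the flies water and record the actual start time.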